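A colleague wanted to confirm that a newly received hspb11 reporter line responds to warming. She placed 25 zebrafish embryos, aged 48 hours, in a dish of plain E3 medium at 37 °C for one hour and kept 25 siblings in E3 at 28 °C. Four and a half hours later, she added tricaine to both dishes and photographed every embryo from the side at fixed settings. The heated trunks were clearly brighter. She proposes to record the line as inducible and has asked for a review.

Divide the mean trunk fluorescence of the heated embryos by the mean of their unheated siblings, and report that ratio as she intends. Use the same trunk region throughout, subtract the image background, and show individual values so that readers can judge the increase against control variability.

Anesthetic deserves a look in any experiment with this reporter. Mild warming appears to induce it through increased muscle activity, so embryos that lie in tricaine during the warm hour can show no response at all. Hers spent that hour in plain E3, free to move. The drug arrived only for photography, after the fluorescent protein had accumulated, and both dishes received it alike. It could not have blocked the induction, and she has no reason to repeat the experiment on that account.

Her conclusion also matches her question. She wanted to know whether this treatment brightens this line, and a heated group with sibling controls answers that. Paralyzed groups would become relevant if she asked how the response arises. She can record the line as inducible under these conditions and begin using it.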